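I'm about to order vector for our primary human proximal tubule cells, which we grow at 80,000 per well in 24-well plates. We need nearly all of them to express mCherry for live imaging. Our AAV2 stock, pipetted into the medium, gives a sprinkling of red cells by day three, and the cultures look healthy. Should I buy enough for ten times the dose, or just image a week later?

Order a small aliquot of AAV6 with the same mCherry cassette first. Sparse labelling may simply reflect the capsid: AAV2 tends to miss most cultured human renal epithelial cells, while AAV6 can label almost all by day three. Run them side by side at 100,000 vector genomes per cell, which is 8 × 10^9 per well if a fresh count confirms 80,000 cells. At 72 hours, compare positive live single cells by flow cytometry against an untreated well. Evidence is limited, so see that result before buying in bulk or changing dose or timing.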